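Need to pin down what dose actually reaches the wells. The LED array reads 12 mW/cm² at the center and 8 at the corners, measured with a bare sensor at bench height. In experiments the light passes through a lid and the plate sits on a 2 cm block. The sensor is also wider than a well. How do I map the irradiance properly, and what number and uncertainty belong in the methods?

Remeasure at the height of the cells, through the lid, since the bench readings don't transfer to that geometry.

1. Warm up the array until stable, set the meter to the LED wavelength, and zero it.
2. Put the sensor face at the height of the well bottoms on the block, under a spare lid. If it is too thick, raise the lamp to match the distance.
3. Cover it with a thin black mask with a well-sized hole, and divide power by the hole area. A meter displaying mW/cm² assumes its full sensor area, so correct for that. The unmasked sensor is fine where the field is smooth.
4. Measure every well position used, or a grid including the center and corners. Repeat three times, repositioning each time.

Report the mean and range across the wells used, plus radiant exposure (J/cm² equals mW/cm² times seconds, divided by 1,000). Give measurement uncertainty separately, combining repeatability and the certificate's calibration uncertainty, often around 3 to 5%, in quadrature at the same confidence level. Include wavelength, bandwidth, distance and meter model, and call the value incident irradiance through the lid, since it excludes losses in the medium.

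Your current spread is about ±20%, which will probably dominate. If it persists, use only wells within 10% of the mean or assign each its own dose. Mark the plate position so the map stays valid.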